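Dear colleague,

Seeing nearly every stem cell alive a day after thawing, you might declare a freezing method sound. Yet cells frozen in hydrogels can pass that inspection and then secrete less, stop growing and die, probably because overly fast cooling leaves injuries that surface slowly.

You might likewise call a Pseudomonas colony cooperative because it clears milk agar. Clearing mainly shows one secreted enzyme, while living on milk protein takes a second, which some mutants leave their neighbours to supply. Both tests ask less of a cell than the conclusion does.

That brings me to your project.

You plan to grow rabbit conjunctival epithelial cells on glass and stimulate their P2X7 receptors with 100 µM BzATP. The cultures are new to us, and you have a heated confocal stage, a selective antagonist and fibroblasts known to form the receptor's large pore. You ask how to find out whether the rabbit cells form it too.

Whatever probe you choose will vouch for a capacity, and an undemanding probe will vouch for cells that have only part of it. The customary dye, ethidium, is your next-day survival or your cleared milk. The harder task is admitting cations of up to roughly 900 Da.

Corneal epithelial cells can take up ethidium as often as pore-forming fibroblasts while excluding a larger dye. That evidence comes from one line, so it is only grounds for suspicion in yours, but ethidium alone could have you announcing a pore that isn't there. Unlike the freezing problem, this one needs more than longer observation.

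Use both ethidium and the larger TO-PRO-3, in parallel wells of each cell type, with vehicle, BzATP, and BzATP plus antagonist. Image every few seconds for at least 20 minutes at 37°C, and compare onset times as well as positive fractions. Claim the large pore only if both dyes enter and the antagonist inhibits their entry.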